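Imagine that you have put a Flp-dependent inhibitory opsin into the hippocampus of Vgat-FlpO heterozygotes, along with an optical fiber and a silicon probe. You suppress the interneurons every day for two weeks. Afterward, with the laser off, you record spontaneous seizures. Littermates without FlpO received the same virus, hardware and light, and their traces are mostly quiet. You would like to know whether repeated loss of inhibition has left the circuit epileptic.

Now, what were those mice doing before you ever switched on the laser? You don't know. Looking healthy at cage changes tells you very little. Carriers of this allele can seize after virus injection and implantation alone, possibly more than half of them. We have only slender evidence about how general that is, and the insertion, the surgery or a colony mutation could each contribute. But your comparison changed genotype and silencing together, so it cannot choose between them.

Here is how you find out. Give carrier littermates identical surgery, randomizing them to opsin or reporter. Let them recover for two weeks. Record video and brain activity continuously for at least a week with the laser off. Then illuminate both groups, recording throughout and for four weeks afterward.

For every week, work out how far each mouse's seizure frequency has moved from its baseline. The opsin group's average change minus the reporter group's is your effect. Check that the reporter group stays steady. And if mice were seizing before the light came on, the most you can claim is that you made their epilepsy worse.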